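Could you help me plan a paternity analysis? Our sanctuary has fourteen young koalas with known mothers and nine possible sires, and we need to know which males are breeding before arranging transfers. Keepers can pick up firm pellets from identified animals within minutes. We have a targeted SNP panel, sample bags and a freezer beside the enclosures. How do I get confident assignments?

Assignments depend on loci called in offspring and parents alike, so start with collection. Pellets frozen in bags and shaved later can lose most loci. Instead, shake each fresh pellet, keeping it intact, in your kit's starting lysis buffer (800 µL of CD1 for PowerFecal Pro) to release surface host cells. Soaking is insufficient. Discard the pellet, promptly freeze the liquid at −20°C and extract it within a month. Evidence is limited, so first check call rates and genotype agreement on duplicate pellets. Then assign sires by likelihood, allowing for genotyping error.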